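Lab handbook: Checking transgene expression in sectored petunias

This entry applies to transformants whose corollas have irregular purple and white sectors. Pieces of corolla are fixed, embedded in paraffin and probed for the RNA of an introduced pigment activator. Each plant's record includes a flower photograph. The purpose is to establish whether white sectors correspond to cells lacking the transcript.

1. Embed without eosin, because tracking dye could hide natural colour.
2. View a dried, unstained section in brightfield before removing any wax. Snapdragon pigments can withstand embedding, only to be lost in dewaxing and later treatments. This evidence is qualitative, so petunia needs its own check.
3. **If sectors show, photograph all sections now, while they are in wax.** This records the colour of the actual cells being probed, which is hard to infer from a picture of a curved corolla. Lock exposure and white balance, and log slide positions.
4. Open the files before proceeding, because lost colour cannot be imaged again. Compare consecutive sections to detect smearing.
5. Dewax and hybridize with a sense control, which exposes leftover pigment posing as signal.
6. Reimage each field and overlay the pair using veins. Using sector edges would force agreement.
7. Score colour and RNA separately to avoid bias, remembering that pigment can persist after transcription stops.
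8. If step 2 shows no crisp colour, use fresh photographs with traceable landmarks, as these are then your best reference.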